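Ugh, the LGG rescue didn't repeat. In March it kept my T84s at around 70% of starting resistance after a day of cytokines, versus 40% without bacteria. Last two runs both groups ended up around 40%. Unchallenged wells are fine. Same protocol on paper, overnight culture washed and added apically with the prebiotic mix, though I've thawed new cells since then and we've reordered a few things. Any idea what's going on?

My best bet is that the LGG or the prebiotic mix has changed. Your cytokine-only wells still fall to 40% and the unchallenged wells are fine, so the injury looks the same and it's the protection that has gone. I'd check these in order:

- The bacteria may be in a different state or at a different dose. A new MRS lot or a longer overnight can change viable counts at the same OD. With oligosaccharides, protection can peak near 10⁵ CFU/mL and vanish above 10⁷, even while unchallenged wells look healthy. That window may differ with cytokines and your mix. Restreak from the stock used in March, fix the culture time, and plate the actual inoculum. Wash gently, since hard spins can strip LGG's adhesive pili.
- A reordered reagent may be affecting them. Check first that the new medium or supplements haven't introduced antibiotics, as pen/strep would explain this neatly. A new prebiotic lot can also contain different amounts of free sugar, changing growth and acidification. Falling counts suggest killing, but yellow medium alone doesn't mean the dose is too high, since protective cultures can reach about pH 5.
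- The new T84s may respond differently. Compare passage number, days on filters and absolute baseline resistance with March, since percentages hide differences in maturity. Give them two or three passages after thawing, and test for mycoplasma.
- New cytokines could be more potent, if 40% is near the floor of your assay. A half and quarter dose, with and without LGG, would show that.

I'd do the cheap check first: incubate LGG in your current apical medium and prebiotic for a day without cells, measuring CFU and pH at both ends. Then run freshly streaked LGG with the prebiotic and cytokines at your usual dose and in tenfold steps from 10³ to 10⁸ CFU/mL, comparing old and new reagents wherever you have leftovers. Include LGG without cytokines, and read at 6 and 12 hours too, in case protection now fades early.

If that doesn't restore it, thaw a vial from the March cell bank. And if March was a single run, allow that it may have overstated the effect, and get three independent repeats before building on it.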